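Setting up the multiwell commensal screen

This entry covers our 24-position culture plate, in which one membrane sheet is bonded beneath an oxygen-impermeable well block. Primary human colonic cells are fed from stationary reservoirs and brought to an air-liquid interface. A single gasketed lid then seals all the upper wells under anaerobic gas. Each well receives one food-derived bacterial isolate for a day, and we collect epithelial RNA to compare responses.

Build the plate with collagen-filmed 8 µm PET. Monolayers on ordinary Matrigel-coated 0.4 µm PET can pass inspection in air, then disintegrate during anaerobic coculture.

1. Apply plasma, aminosilane, and glutaraldehyde so the film stays anchored.
2. Gel neutralized 1 mg/mL collagen I, using 200 µL per 12 mm circle, because uncovered large pores prevent confluence.
3. Dry at 40 °C for at least five hours to form the thin film.
4. Rinse, disinfect, and add 1% Matrigel for attachment.
5. Check whole-well coverage against standard membranes after a sealed bacterial pilot, because this format is unvalidated.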